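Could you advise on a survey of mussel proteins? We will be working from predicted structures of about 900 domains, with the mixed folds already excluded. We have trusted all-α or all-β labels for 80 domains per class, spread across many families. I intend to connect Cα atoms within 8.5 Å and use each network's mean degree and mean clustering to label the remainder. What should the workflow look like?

Your first job is choosing the connection distance. In high-resolution crystal structures, 7.0–8.5 Å makes these classes overlap, whereas the same averages separate them near 5.5 Å and lose that separation by 5.0 Å. How well this carries over to predicted models is unknown, so let your labelled domains decide.

1. Generate networks at 5.0, 5.25, 5.5, 5.75, 6.0, 7.0 and 8.5 Å, keeping links along the chain.
2. For every network, obtain mean degree from 2 × links/residues. Obtain mean clustering from the average of 2t/[d(d−1)], where a residue has d neighbours with t links among them.
3. Train a two-predictor logistic regression at each distance, reserving whole families for scoring.

The first candidate is 5.5 Å. Should only a sliver of the range work, test networks of chemically interacting residues, starting with hydrogen bonds at 3.8 Å. Should nothing work, examine the models and labels, then consider other descriptors. If accuracy holds up on either side of the best distance, label the remaining domains there and report that range.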